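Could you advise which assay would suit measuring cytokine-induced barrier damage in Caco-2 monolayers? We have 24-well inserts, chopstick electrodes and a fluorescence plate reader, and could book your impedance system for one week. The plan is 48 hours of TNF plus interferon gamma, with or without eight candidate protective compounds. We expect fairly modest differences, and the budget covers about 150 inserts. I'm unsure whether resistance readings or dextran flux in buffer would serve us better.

Use resistance as your main readout, since each insert provides its own baseline, then measure dextran flux on the same inserts at 48 hours. Flux is worth adding because cytokines can increase large-molecule leak with little resistance change.

Ten groups with four inserts each, run three times, uses 120 inserts, leaving 30 for blanks and a pilot. Grow monolayers for 21 days and start around 10 ng/mL of each cytokine basolaterally, aiming for a 30 to 50% drop. Read at 0, 24 and 48 hours, keeping temperature and electrode position constant. Then add 1 mg/mL 4 kDa FITC-dextran apically in HBSS and sample below after two hours.

Save the impedance week for time courses on your best two compounds, with mature monolayers ready in compatible cultureware.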